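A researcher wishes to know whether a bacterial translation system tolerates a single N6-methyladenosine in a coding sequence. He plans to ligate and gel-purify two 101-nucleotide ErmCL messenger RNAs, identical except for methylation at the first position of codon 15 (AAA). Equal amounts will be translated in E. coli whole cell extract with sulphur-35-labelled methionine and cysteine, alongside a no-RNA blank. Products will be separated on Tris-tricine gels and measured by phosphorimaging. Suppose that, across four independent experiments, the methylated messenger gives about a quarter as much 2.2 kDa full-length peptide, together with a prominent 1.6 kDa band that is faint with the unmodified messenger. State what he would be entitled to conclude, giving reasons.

He may conclude that a single N6-methyladenosine at this position strongly impedes translation in the extract, reducing full-length product by about 75%, most probably by stalling ribosomes at the modified codon. The block is incomplete, since some peptide is finished.

The messengers differ by only one methyl group, were supplied in equal amounts, and gave a reproducible difference. The blank identifies any products of endogenous RNA. Most tellingly, at roughly 110 Da per residue, 1.6 kDa corresponds to about 14 residues, the length expected if ribosomes initiate and elongate normally but have difficulty decoding codon 15.

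Could the methylated RNA simply be degraded faster in a crude extract? General loss of template would weaken all its products together, whereas here a discrete shorter product becomes stronger. To mimic that pattern, a nuclease would have to cut efficiently at the methylated site independently of ribosome stalling, and there is no good reason to expect such an activity in E. coli extract. One methyl group is also unlikely to alter the overall lifetime of a 101-nucleotide RNA fourfold. Template survival is therefore a poor explanation.

Impaired decoding accounts for both bands. The methyl group must adopt an unfavourable orientation for adenine to pair with uracil, which hinders productive pairing with the lysine tRNA anticodon. The size of the effect applies to the codon and position tested.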